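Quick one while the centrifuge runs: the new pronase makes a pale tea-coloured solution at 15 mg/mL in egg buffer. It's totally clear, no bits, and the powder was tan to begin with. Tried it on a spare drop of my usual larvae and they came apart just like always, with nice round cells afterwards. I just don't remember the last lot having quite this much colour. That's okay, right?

Yes, that's fine. Pronase is a crude protease mixture whose colour varies between lots, and a tan powder will give a pale tea colour at 15 mg/mL. Your larvae came apart normally and the cells looked good, which is the test that matters, so carry on with your usual concentration and timing.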